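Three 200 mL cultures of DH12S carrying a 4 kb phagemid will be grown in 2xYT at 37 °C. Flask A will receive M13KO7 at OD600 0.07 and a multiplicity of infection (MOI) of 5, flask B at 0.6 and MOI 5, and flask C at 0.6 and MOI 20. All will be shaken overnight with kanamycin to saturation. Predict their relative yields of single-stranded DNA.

Model answer: The cultures finish with similar populations, but differ in how many of those cells descend from a few treated ancestors. Final biomass predicts output only if descendants stay productive. Where they do not, the population at treatment is the better guide.

Flask A has roughly a ninth as many cells as B when helper arrives. Its later growth may not make up the difference, possibly because secretion declines over successive divisions, although this is unproven. Flask C has more phage than B, but hardly any additional cells to infect. Expect B and C to be similar, and A several-fold lower. Judging by morning turbidity would overestimate A.

In this host and helper pair, yield can track the cells initially infected, levelling off near OD600 0.6, and diluting afterwards can remove it altogether. For production, follow B, using about 5 × 10¹¹ pfu per flask and keeping the volume unchanged. Because laboratories disagree about the effect, test the ranking: digest particles from 1 mL of each culture with SDS and proteinase K, and compare the phagemid bands on 0.7% agarose.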